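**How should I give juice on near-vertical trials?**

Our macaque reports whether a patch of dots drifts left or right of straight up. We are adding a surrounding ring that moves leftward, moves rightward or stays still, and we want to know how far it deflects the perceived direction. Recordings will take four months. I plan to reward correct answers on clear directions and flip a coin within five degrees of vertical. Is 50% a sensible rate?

**Best answer:** No rate solves this, including 0% or 100%. Outside your window, the ring makes errors fall mostly on one side, so over weeks the monkey profits from adopting criteria that shrink your measured deflection.

Instead, refit all rings together after each trial, using informative priors:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is direction, λ lapse rate, Φ the cumulative normal, S_c noise, D shared decision bias, and P_c each ring's perceptual shift, fixed at zero for interleaved stationary trials. Reward "right" above P_c's posterior mean and "left" below it. Leave D out, so side preferences still cost juice.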